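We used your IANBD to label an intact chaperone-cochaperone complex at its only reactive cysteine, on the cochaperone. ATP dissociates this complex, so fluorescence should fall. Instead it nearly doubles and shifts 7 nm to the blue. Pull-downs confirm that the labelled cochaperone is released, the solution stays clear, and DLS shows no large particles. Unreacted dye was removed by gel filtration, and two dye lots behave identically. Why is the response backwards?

Most likely the dye is more sheltered in the released cochaperone than in the complex. NBD reports its local surroundings, and brighter, bluer emission suggests less contact with water. There are two plausible routes:

- The dye tucks into the cochaperone itself, perhaps against the vacated binding surface. The spectral shape should then be independent of concentration.
- The released cochaperone forms dimers or small oligomers, which DLS could miss. Check by dilution or size-exclusion chromatography.

Record the labelled cochaperone alone, using your pull-down's released fraction. It should be bright and blue, stay so when nucleotide is removed, and dim when excess chaperone rebinds.

If so, use the rise as your release signal, calibrated against bound and free endpoints. Check affinity by competition with unlabelled cochaperone, and move the cysteine if the label disturbs binding.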